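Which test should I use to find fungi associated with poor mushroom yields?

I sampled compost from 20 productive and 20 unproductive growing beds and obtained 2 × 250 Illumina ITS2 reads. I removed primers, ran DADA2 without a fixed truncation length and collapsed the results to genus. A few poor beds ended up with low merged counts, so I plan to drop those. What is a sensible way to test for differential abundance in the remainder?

ITS2 read quality can crash mid-read in specific genera, so ordinary filtering and merging may delete those genera even where they dominate. Trichoderma, a familiar problem in mushroom compost, is one of them. Your shallow samples could therefore be your most informative beds, and no test can find a genus that never reached the table.

Before dropping anything, divide merged by raw counts for each bed. A library that started large and ended tiny deserves attention.

Then rebuild the table. Pass all the primer-free reads through Trimmomatic PE with SLIDINGWINDOW:5:20 to clip the bad tails, and keep pairs with two surviving mates. Filter them (truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2, minLen=50), relearn the errors, denoise and merge. Simply raising maxEE is unlikely to work, since the tails still disagree in the overlap.

Compare counts and proportions between the two tables, looking for newly detected genera and for long amplicons lost through insufficient overlap. Evidence for this fix comes from a narrow range of samples, so check it against compost cultures. After that, run a compositional test such as ANCOM-BC on the checked table.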